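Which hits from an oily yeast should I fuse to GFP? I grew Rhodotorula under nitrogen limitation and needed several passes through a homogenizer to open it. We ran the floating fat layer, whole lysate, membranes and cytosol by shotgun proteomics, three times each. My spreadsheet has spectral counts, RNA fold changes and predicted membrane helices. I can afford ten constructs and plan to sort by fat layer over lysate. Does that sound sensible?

Sort by abundance in the fat layer instead. After rough breakage, a real coat protein may show no enrichment over any control, possibly because debris dilutes it while shed coat enters the other fractions. Meanwhile, scarce bystanders can have impressive ratios.

Take proteins with two or more peptides that appear in all three fat layers. Calculate count divided by length, divide by the run's total of those values, and average across runs. Being in the top tenth is enough to qualify. Drop obvious contaminants and assign most constructs from the top down. Between near equals, favor the one enriched over all controls, but save a few places for plentiful, unenriched proteins, especially coat-like ones. A large RNA response should not lift a rare protein, and a missing helix should not sink a common one.

If droplets stain as intact and your perilipin-like marker is abundant, proceed whatever its ratio, and derive no threshold from it.

This advice rests on thin algal evidence, so test it by costaining neutral lipid. Expect only a minority to colocalize.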